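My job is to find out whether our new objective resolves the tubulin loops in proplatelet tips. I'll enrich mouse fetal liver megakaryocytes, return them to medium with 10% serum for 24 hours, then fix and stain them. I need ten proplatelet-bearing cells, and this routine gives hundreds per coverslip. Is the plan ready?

Phototoxicity would be most people's worry, but these cells will be fixed before imaging.

I do notice that a growth medium is being carried into a step that favours a pause in cycling, which can leave fewer cells taking that step. Mature megakaryocytes moved to serum-free medium straight after enrichment can form proplatelets more often, apparently through G1 arrest. Reports are mixed, so anyone chasing yield should compare both media.

For that to hurt me, though, my answer would have to depend on how many cells respond. Serum may well cost me some, but I need ten out of hundreds, and their abundance has no bearing on what a lens resolves. I'll plate in serum and stain as planned.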